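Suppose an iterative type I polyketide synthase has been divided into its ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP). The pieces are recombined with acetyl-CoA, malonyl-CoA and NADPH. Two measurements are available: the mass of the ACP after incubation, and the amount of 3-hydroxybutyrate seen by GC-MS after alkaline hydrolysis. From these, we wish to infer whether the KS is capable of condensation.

Begin with what produces a peak. The carrier must be loaded, the KS must be primed, the two must meet productively, condensation must occur, and the KR must reduce the result. Treat each requirement as 1 if met and 0 otherwise:

Signal = loading × priming × contact × condensation × reduction.

A zero cannot identify which factor failed, and the ACP's malonyl mass shift establishes only the first. Contact is especially doubtful because excision removes the tether that kept the partners together. Changing linkers, time or temperature may leave that factor at zero. The procedure follows from this.

1. Vary contact from the outset by testing *E. coli* holo-ACP beside the native carrier. Type II carriers evolved to find separate enzymes. That rationale is unproven and the rescue rests on one avian enzyme, so always run both.
2. Establish loading and priming by mass spectrometry, with a no-AT control. If either fails, supply acetyl-ACP and malonyl-ACP made from apo-ACP, acyl-CoAs and Sfp.
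3. Hold everything else constant. Combine 100 µM verified holo-ACP, 5 µM each of KS and KR, AT as needed, 50 µM of each acyl-CoA and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Leave 50 µL at room temperature for three hours.
4. Because product remains carrier-bound, hydrolyze in 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract into ethyl acetate, dry, silylate and compare with a standard.
5. Attribute the signal by showing that omitting KS, or replacing its catalytic cysteine with alanine, removes it.

A controlled positive requires every factor to equal 1. Product with the bacterial carrier alone therefore demonstrates KS competence and implicates the excised ACP, without giving the native rate. Two zeros leave the equation unsolved. Test reduction using each acetoacetyl-ACP, then try a tethered carrier and the intact enzyme, since fragmenting the KS can also spoil contact.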